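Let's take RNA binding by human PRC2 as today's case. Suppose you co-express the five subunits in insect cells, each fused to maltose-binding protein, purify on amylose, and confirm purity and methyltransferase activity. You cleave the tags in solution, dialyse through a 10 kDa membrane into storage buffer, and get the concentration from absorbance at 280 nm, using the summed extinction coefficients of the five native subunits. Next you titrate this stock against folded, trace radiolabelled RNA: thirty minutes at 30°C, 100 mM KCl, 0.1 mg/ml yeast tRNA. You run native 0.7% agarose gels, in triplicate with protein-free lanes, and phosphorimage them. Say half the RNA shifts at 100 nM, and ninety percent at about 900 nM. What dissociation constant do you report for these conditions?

A rise from half bound at 100 nM to ninety percent at 900 nM fits a simple binding hyperbola. With trace RNA, the midpoint equals the dissociation constant, provided the protein concentration is right. That depends on what reaches the cuvette.

Each subunit leaves the amylose column carrying one maltose-binding protein (MBP). Cleavage releases five tags per complex into the same solution. At about 42 kDa, they are all retained by a 10 kDa membrane, and no later step removes them. The purity check preceded cleavage, and methyltransferase activity would not reveal their presence. The absorbance therefore comes from PRC2 plus five MBPs, but is divided by the extinction coefficient of PRC2 alone.

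Each MBP contributes about 66,000 M⁻¹ cm⁻¹, or 330,000 for five. The native subunits together contribute roughly 300,000 to 350,000, depending on isoforms. About half the absorbance thus belongs to the tags, and the PRC2 concentration is overstated roughly twofold. Residual protease should add little at ordinary doses. Free MBP is not expected to bind RNA, so the curve keeps its shape and simply shifts along the concentration axis, giving no warning.

In the binding reaction, some PRC2 may occupy the tRNA, which is present at roughly 4 µM. This could weaken the observed binding, but it is part of the stated conditions and just makes the constant an apparent one. Complexes could also dissociate in the gel, although a shift reaching ninety percent along the expected curve argues against a large loss.

The value to report is an apparent dissociation constant of roughly 50 nM in 100 mM KCl and 0.1 mg/ml tRNA at 30°C. The precise correction is 100 nM multiplied by ε(PRC2)/[ε(PRC2) + 5ε(MBP)], using the actual sequences. Removing the tags by size-exclusion chromatography before measuring absorbance would confirm it.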